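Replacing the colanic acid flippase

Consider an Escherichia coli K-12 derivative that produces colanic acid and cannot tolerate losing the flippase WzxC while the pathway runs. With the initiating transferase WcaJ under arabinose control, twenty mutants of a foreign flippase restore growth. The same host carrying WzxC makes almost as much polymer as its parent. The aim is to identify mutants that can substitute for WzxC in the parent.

Similar yields with WzxC do not imply similar demands on a marginal flippase. Possibly a majority of these mutants will fail once wcaJ is natively regulated, and only testing all twenty establishes which.

Use a parent with unaltered wcaJ and an extra, inducible wzxC. Under induction, replace the original wzxC coding region with each mutant. Spot serial dilutions on inducing and noninducing agar, alongside WzxC and unmutated foreign controls. Accept mutants that retain colony number and size without induction, and that still grow and make polymer after the extra gene is removed.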